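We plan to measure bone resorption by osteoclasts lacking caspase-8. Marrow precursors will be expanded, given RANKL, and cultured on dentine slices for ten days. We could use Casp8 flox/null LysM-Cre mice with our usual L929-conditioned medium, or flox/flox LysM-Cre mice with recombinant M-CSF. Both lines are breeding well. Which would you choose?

**Best answer:** Consider how much proliferation separates a potentially lethal deletion from your measurement. Over that interval, cells that avoid the damage can displace those that suffer it. In dividing T cells carrying an HIV reporter, for instance, cells expressing viral genes seem to be outgrown, so a late sample underrepresents them.

Your disappearing cells would be progenitors that lose caspase-8 too soon. A null allele leaves them one excision from that fate, so the precursors that remain may be those Cre missed. Their osteoclasts could resorb normally, hiding any role for the gene.

I would try the second option. For macrophages, flox/null marrow in L929 medium can fail to yield deleted cells, whereas flox/flox marrow in 100 ng/mL recombinant M-CSF can yield them with no necroptosis rescue. The timing explanation is unproven, labs disagree on outcomes, and I can only suspect that osteoclasts behave similarly.

Expand a pilot at that dose, alongside Cre-negative flox/flox littermate marrow. Compare yields, and run PCR and a caspase-8 immunoblot both before RANKL and after differentiation. Commit your dentine slices only if the protein is missing at the end.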